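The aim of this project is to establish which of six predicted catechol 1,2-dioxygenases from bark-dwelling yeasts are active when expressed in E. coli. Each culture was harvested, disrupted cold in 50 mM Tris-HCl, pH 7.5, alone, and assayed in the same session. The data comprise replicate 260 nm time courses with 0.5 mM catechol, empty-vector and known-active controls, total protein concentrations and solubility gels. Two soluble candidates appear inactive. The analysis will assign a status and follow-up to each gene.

We will analyze all six candidates by the standard rate calculation. Weak results would be classed as inconclusive had the extracts contained cOmplete EDTA-free cocktail or EDTA, either of which can suppress most activity, or had they been frozen or held overnight. These extracts were made in Tris alone and read fresh, so no repeat extraction is scheduled.

We will fit the initial linear portion of each trace and subtract the matching empty-vector slope. Activity in U/mL will equal (corrected absorbance change per minute × assay volume) / (16.8 × path length in cm × sample volume), with both volumes in the same units. Dividing by total protein in mg/mL will give U/mg. A run will count only if its known-active control worked.

Candidates consistently above background will be scored functional. Soluble candidates at background will be reported as inactive under these conditions and passed directly to tests of iron loading, tag position and substrate range. Hydroxyquinol cleavage will not by itself justify reannotation, because a true catechol dioxygenase can accept both substrates.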